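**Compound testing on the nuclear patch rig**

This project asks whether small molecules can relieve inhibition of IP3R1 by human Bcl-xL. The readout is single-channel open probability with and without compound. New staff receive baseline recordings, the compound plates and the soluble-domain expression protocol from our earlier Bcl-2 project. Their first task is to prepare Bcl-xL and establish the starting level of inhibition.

1. Express Bcl-xL residues 1–233 with an N-terminal His6 tag. Do not copy the Bcl-2 boundaries. Purified Bcl-2 works without its membrane anchor, but anchorless Bcl-xL may leave you no inhibition to relieve.

2. Submit every batch for intact mass analysis. Bacterial proteases can shorten the tail, and the product still binds nickel and looks normal on a gel. Remake clipped batches, using inclusion bodies if necessary.

3. Titrate 8–500 nM protein against dye-filled liposomes with 100 nM Bax and 20 nM cBid. A few tens of nanomolar should roughly halve release relative to wells lacking Bcl-xL. Never approve a batch on folding alone, because stable protein can fail on membranes.

4. Record with 0.1, 0.3 and 1 µM protein at submaximal IP3, starting at 1 µM IP3. Excess agonist masks inhibition.

5. Include vehicle, anchorless Bcl-xL and purified anchorless Bcl-2 in the first series. Support for the anchor requirement is limited, and these controls test it on our rig. Add compounds only once inhibition is reproducible.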